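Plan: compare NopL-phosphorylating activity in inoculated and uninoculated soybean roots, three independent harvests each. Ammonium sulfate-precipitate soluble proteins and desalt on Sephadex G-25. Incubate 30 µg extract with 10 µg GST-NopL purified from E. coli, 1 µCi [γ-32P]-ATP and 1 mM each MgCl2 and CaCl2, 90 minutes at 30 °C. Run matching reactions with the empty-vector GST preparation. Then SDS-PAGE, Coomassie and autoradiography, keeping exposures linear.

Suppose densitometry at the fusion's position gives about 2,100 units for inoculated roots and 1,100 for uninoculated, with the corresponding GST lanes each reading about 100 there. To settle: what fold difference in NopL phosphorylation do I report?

The label starts on ATP and can end up on NopL, on other proteins or as free phosphate. Root kinases will certainly label root proteins, and some could run with your fusion. To explain the difference, though, they would have to contribute about 1,000 extra units in the inoculated lane. Your GST reactions contain the same extracts and show only about 100 at that position in both, so this background is small and can be subtracted. Labelled GST would run lower, near 26 kDa, so check that band to confirm the tag is a poor substrate.

Label can also be lost. Desalting removes endogenous nucleotides that would dilute the tracer, but ATPases and phosphatases come through. With no added cold ATP and a 90-minute incubation, incorporation may well level off. A shared plateau would tend to compress a kinase difference, while unequal losses could shift it either way. This matters if you claim a ratio of initial kinase rates, which would need a short time course, but the endpoint still measures net phosphorylation by each extract.

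Finally, some signal could be left behind. Precipitation recovers only part of the soluble protein, but both sets are treated alike, and proteases could move labelled NopL into smaller fragments. To create this difference, the uninoculated extract would have to destroy about half the fusion relative to the inoculated one. With 10 µg per reaction, that would be obvious on your Coomassie gel, and nothing you describe suggests it.

Subtract each matching control and report about 2.0-fold, from (2,100 − 100)/(1,100 − 100). Calculate the ratio for each harvest and give the mean and spread, describing it as twofold greater net phosphorylation of GST-NopL in vitro by soluble extracts of inoculated roots under these conditions.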